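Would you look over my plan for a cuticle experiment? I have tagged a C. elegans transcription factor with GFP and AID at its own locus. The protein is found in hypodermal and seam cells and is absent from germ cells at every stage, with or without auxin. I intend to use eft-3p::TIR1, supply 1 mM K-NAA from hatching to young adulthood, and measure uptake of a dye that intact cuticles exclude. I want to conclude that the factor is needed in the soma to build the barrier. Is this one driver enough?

Yes, it is enough. The concern with long auxin treatments is that eft-3p::TIR1 can remove a protein from the germ line as well as the soma, leaving two possible sources for a phenotype. Results on that differ between labs, so anyone whose target is present in germ cells should check it there under their own conditions. Your factor is absent from those cells throughout treatment, so they have none to lose. You can run the ordinary experiment.

1. Synchronize the tagged driver strain and divide the hatchlings between 1 mM K-NAA plates and matched control plates. Keep food and temperature the same.

2. Grow tagged animals without TIR1 in parallel, on both kinds of plate. Those on control plates show whether the driver lowers the factor or weakens the cuticle before any auxin is added. Those on K-NAA show whether the compound itself affects dye entry.

3. Include untagged driver animals, so that you can measure background fluorescence and recognize any defect caused by the tag.

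4. Image hypodermal and seam nuclei during larval growth and at the endpoint, using constant settings. Subtract background and confirm that treatment removes the factor.

5. Stain young adults from every group for the same time at the same dye concentration. Match them by developmental stage, in case depletion slows growth, and wash them gently.

6. Score uptake without knowing which group you are viewing, and repeat with independently grown populations. Report the fraction stained in each replicate, together with the depletion images and the factor's expression pattern.

You do not need a germline driver for this claim. A narrower driver would become useful only if you wanted to distinguish seam cells from the rest of the hypodermis. If the factor disappears and the treated animals take up dye while the controls exclude it, conclude that it is required in the soma for an intact barrier.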